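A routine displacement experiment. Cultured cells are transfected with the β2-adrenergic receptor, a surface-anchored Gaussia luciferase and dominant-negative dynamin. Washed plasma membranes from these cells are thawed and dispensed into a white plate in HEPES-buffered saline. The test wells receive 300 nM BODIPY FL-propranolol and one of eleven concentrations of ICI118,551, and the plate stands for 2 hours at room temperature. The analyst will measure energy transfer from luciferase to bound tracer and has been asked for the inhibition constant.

A bystander BRET signal depends on how much receptor shares the membrane with the luciferase, as well as on the fraction carrying tracer. This matters in living cells. During a long room-temperature incubation, low concentrations of ICI118,551 raise the β2 signal even when dominant-negative dynamin blocks endocytosis. Delivery of more receptor to the surface is the suspected, unproven cause, and such cells should be incubated on ice.

These wells contain washed membranes. There is no intact cell to respond to the drug and no working transport pathway to supply receptor, so the amount present was set when the membranes were prepared. Room temperature is appropriate, and chilling would slow equilibration for no benefit. The analyst can proceed in the standard way.

1. Confirm that the plate includes tracer-free, tracer-only and saturating-competitor wells. These define background, total signal and nonspecific signal.
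2. Add native coelenterazine to 5 µM and read without washing. For each well, calculate R as emission at 530 nm divided by emission at 480 nm.
3. Convert to a percentage: Y = 100 × (R − R0)/(RT − R0), where R0 is the tracer-free ratio and RT is the tracer-only ratio.
4. Plot Y against the logarithm of competitor concentration, and look over the points as before any fit.
5. Fit the one-site equation Y = bottom + (top − bottom)/(1 + [competitor]/IC50). The bottom should agree with the saturating-competitor wells.
6. Calculate Ki = IC50/(1 + [tracer]/Kd), using 300 nM for the tracer and a Kd measured in these membranes at room temperature.

The usual conditions for this conversion apply. Binding should have reached equilibrium, and the membranes should be dilute enough that they do not appreciably deplete either ligand. The result is reported as a Ki in isolated membranes, together with the buffer and temperature.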